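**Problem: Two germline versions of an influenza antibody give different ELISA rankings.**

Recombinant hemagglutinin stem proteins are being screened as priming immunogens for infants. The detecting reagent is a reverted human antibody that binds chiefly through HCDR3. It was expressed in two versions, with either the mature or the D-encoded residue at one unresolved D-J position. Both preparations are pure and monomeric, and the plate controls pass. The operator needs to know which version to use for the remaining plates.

**Remedy:** Find the residue most common at that position in unexposed people, and use it even if this means expressing a third version. For influenza, deep cord blood repertoires from several donors are a reasonable source.

With templated residues reverted, search from the D motif to the anchored, J-encoded end of HCDR3. Hold spacing constant, place a wildcard at the unresolved site, and permit mature or germline residues at mutated D sites. Ignore the V-D junction. Start at the antibody's own loop length and broaden if needed. After reducing each donor's clonotypes to single entries, divide each residue's count by total matches and take the highest.

**Reason:** Both existing versions are guesses about one person's ancestral cell. Each infant generates junctions independently, and choosing the brighter version may reward proteins that miss their usual precursors.

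**Verification:** The leader should appear across donors and persist when each is omitted. Flag low counts or close results as uncertain. The approach is extrapolated from a single HIV antibody, so confirm hits on an assortment of natural junctions.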